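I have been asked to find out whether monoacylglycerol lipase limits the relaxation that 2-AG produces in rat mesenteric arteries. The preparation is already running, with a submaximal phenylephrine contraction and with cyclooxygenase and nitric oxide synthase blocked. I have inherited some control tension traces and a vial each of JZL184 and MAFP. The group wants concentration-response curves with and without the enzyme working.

My instinct is to use 1–10 µM to be sure of complete inhibition. But I need a steady contraction to measure against, and these compounds are said to relax the arteries themselves above 300 nM for JZL184 and 30 nM for MAFP. I could end up crediting 2-AG with their effect, and more phenylephrine would merely hide it.

I will start at those two nanomolar concentrations and wait 40 minutes. Since binding is covalent, that should be enough to enhance the response, although inhibition may be incomplete. The evidence for the ceilings is thin, so my first run will be inhibitor against vehicle in contracted segments, without 2-AG, lasting as long as a real curve. If the inhibitor costs me tone, I go lower.

Then I can build curves from 1 nM to 10 µM 2-AG, expressing each fall in tension as a percentage of the contraction above baseline. I will compare areas, or pEC50 values if there are plateaus. Both inhibitors should enhance 2-AG and leave anandamide unchanged. If neither does anything, I will extend the incubation or assay hydrolysis before adding more drug.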